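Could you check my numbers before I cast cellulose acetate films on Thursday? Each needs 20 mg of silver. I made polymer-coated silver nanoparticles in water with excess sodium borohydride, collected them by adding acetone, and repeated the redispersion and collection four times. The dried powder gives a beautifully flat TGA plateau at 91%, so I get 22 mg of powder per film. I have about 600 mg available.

Assay the silver directly before casting. Dissolve a weighed sample in nitric acid, measure silver by plasma emission spectroscopy, and divide 20 mg by the resulting mass fraction.

Your reductant turns into sodium borate, which acetone can bring down with the particles in every cycle. That salt stays in the TGA pan, making 91% only a ceiling. Your films could fall short by something like a sixth, though that size is poorly established and depends on the batch. If the assay comes in below the plateau, test for boron and sodium.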